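When does a long list of detections mean little? Crystallographers find bound molecules by looking for places where one crystal differs from the average of many. If floppy protein loops vary between crystals anyway, most apparent binding events can be false, however sharp the data.

Wildlife surveyors occasionally judge old droppings fresh, or place a distant call inside their plot. Over repeated visits, empty plots acquire residents on paper. In both fields, ordinary material gets many chances to look exceptional.

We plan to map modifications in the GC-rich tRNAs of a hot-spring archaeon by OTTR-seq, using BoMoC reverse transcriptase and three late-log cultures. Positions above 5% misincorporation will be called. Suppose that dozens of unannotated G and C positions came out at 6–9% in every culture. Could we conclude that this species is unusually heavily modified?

Here too, any departure counts as a discovery, so the noisiest of many ordinary cases will be collected. Unmodified positions are the empty plots, and copying errors are the misjudged droppings. In this protocol, apparently unmodified G and C often exceed 5%, and systematic errors repeat across cultures. Background alone could therefore produce the supposed richness. Reclassify before concluding anything.

1. Set each reference base's background at the 75th percentile of its rates.
2. Test sites against it, with Benjamini–Hochberg adjustment. Noisy sites can still pass.
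3. For high confidence, require adjusted p < 0.05 and a rate above 10% for G/C or 5% for A/U.
4. List weaker significant sites, including those G/C positions at 6–9%, as moderate-confidence candidates.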